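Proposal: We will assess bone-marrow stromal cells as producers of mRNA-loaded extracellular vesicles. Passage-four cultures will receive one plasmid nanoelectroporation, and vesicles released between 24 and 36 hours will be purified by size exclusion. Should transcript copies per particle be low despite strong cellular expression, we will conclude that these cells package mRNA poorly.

Review: This judges a one-off stimulus after a day without observation, time enough for a response to rise and disappear. Stem cell differentiation screens suffer similarly, since cells carrying potent factors respond within a day and are outgrown before a late harvest. Here the missing responders would be early vesicles, and you could reject a good producer.

In adipose-derived stem cells, vesicle mRNA peaks with cellular mRNA near 8 hours, before particle release peaks near 12, then declines despite continued expression and secretion. I can only suspect this in marrow cells. Please collect and replace medium every 4 hours from poration onward, measure particles and transcript copies after DNase treatment, and close the harvest window when new fractions add mostly particles.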